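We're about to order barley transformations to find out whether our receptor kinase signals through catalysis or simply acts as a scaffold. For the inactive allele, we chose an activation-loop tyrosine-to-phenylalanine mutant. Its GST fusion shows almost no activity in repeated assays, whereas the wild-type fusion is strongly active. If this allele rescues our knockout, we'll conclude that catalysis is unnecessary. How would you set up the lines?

Confirm that the allele is inactive before ordering, or rescue by a working kinase could pass for scaffolding. A mutant that repeatedly fails on GST can function on MBP, with wild type active on both. Nobody can give you reliable odds.

Compare mutant, wild type and a catalytic-site dead control under both tags and after tag removal. Using equimolar enzyme and linear rates, calculate (mutant − dead) / (wild type − dead) for each format. Unless every value approaches zero, use the catalytic-site allele instead. Then build native-promoter lines beside wild-type rescues with comparable protein levels.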